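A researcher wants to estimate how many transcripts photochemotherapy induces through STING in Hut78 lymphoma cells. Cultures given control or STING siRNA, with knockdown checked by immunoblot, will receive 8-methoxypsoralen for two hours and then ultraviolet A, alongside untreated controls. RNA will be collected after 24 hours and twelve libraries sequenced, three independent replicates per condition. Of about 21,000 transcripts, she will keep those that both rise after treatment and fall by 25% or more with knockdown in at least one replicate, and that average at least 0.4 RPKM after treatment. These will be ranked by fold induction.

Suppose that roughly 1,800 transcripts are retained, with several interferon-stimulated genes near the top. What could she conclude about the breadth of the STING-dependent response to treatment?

A Hut78 cell first experiences siRNA delivery, then spends two hours taking up psoralen, which does little in the dark. Ultraviolet A converts the intercalated drug into adducts and crosslinks within minutes. Over the following hours, replication forks stall, damage signalling begins, and misplaced DNA may activate STING. Secreted interferon then reaches neighbouring cells. By 24 hours, many cells are likely to be arrested or entering apoptosis, so their RNA reflects general injury, secondary signalling and survival as well as STING activity. Thousands of transcripts could rise without needing STING, and even true dependence may be indirect.

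Sister cultures will not travel this course identically, and the filter turns that variation into hits. A transcript wholly independent of STING needs to read 25% lower in only one of three comparisons, whatever the other two show. As a rough estimate, if the log2 knockdown-to-control ratio has a standard deviation of 0.3 to 0.5, one comparison passes by chance about 8 to 20% of the time. At least one of three then passes about 25 to 50% of the time. Transcripts near 0.4 RPKM may be noisier still.

If, for illustration, 5,000 expressed transcripts met the loose requirement of rising after treatment, roughly 1,200 to 2,500 could be retained with no contribution from STING. That is the size of the reported list. The immunoblot confirms knockdown but does not validate this selection. Ranking by induction does not help either, because interferon-stimulated genes would rank highly whichever pathway induced them.

She could conclude that treatment induces an interferon-type response, plausibly involving STING, but the 1,800 transcripts are only candidates and do not measure its breadth. The same twelve libraries should be analysed for a treatment-by-knockdown interaction across all replicates, with false discovery control. Running the original filter with the siRNA labels swapped would give a rough chance baseline. The convincingly STING-dependent set will probably be considerably smaller.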